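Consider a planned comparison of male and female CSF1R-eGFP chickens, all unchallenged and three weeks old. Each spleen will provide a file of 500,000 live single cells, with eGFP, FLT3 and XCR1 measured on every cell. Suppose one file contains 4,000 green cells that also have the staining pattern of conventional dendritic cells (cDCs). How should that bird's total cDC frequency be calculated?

Some splenic cDCs in these birds give little or no reporter signal. The cause is unknown, and the calculation needs no assumption about it.

Let L be the number of live singlets, N the cDCs among them, and d the fraction of cDCs outside the green gate. Selecting green cells first yields G = N(1 − d). The apparent frequency, G/L, is 0.8% here, whereas we want N/L.

At this age in this line, d is roughly a fifth, which would put the frequency near 1%. However, G alone cannot determine both N and d, and a typical d need not fit this bird. Nor must it cancel between sexes, since the apparent male-to-female ratio equals the true ratio multiplied by (1 − d in males)/(1 − d in females).

N must therefore be measured without eGFP. Plot FLT3 against XCR1 for all 500,000 cells and count the FLT3-high XCR1-positive cluster, confirming the gate with fluorescence-minus-one controls. Report N/L for each bird, then give G and N − G to describe its reporter expression.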